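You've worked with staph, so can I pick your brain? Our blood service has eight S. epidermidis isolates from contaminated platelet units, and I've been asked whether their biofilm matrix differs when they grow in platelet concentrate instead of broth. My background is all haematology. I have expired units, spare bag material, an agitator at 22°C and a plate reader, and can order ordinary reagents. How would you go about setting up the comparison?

I'd grow all eight on bag coupons in platelets and in tryptic soy broth with 0.5% glucose, then compare what detaches them. Agitate both at 22°C for five days, starting with about a million CFU/ml and sterile 1 cm squares in 24-well plates.

Rinse in saline, then treat triplicate coupons for two hours at 37°C with dispersin B (20 µg/ml, for polysaccharide), proteinase K (100 µg/ml, for protein), DNase I (100 µg/ml with magnesium and calcium) or buffer. Rinse, stain with 0.1% crystal violet, wash, extract in 30% acetic acid and read at 590 nm. Compare percentage losses against buffer.

Include uninoculated coupons for every treatment, because platelets and fibrin also stain and digest. Pilot with the polysaccharide producer ATCC 35984, then repeat across three culture-negative units.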